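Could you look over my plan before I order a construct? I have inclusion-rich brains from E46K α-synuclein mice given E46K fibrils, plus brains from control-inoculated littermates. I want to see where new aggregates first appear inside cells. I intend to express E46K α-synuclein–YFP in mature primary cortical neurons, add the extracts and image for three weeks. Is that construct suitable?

Yes, go ahead with E46K. A matching reporter can miss these brain seeds in rapidly dividing lines such as HEK293T, possibly because division dilutes slow aggregates faster than they multiply. That is the reason for adding the accelerating A53T mutation in those cells. Your neurons do not divide, so this dilution is absent and aggregates have weeks to build up. Treat sister cultures with inclusion-rich or control extract, follow the same neurons over time, and record where puncta first exceed the control background.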